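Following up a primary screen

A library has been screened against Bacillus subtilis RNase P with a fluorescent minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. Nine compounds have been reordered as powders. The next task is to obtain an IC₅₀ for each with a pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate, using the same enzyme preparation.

Curves run at the original 10% DMSO would probably describe an enzyme already badly slowed by solvent, and normalizing to vehicle wells would conceal this. Tolerance depends on substrate and buffer as well as enzyme. It can reach 30% with a minihelix in high magnesium and salt, yet only about 2% under the more native conditions.

Limits vary, so before dissolving the powders, measure initial rates in the new assay from 0 to 10% DMSO. Accept only levels that preserve the solvent-free rate. If your doses require more, try PEG 200 stocks at 10% final solvent, checking solubility and activity again.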